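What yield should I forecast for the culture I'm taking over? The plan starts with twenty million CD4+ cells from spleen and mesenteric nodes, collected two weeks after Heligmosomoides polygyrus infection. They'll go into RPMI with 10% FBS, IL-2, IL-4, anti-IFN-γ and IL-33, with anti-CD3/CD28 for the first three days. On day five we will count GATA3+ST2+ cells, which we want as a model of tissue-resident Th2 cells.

This is a recipe for starting differentiation with a finishing signal added on, and it's being applied to cells that started in the mouse. Combining stages like that assumes that their effects add up. But a cell's response depends on its history, and an early instruction delivered late can work against the one that ought to follow.

The early instruction here is anti-CD3/CD28, and the finishing signal is IL-33. I couldn't deduce which prevails, and the mechanism is unknown, but for these cells the outcome is established: the antibodies suppress the ST2+ population, and IL-33 helps only slightly. I should forecast good growth of GATA3+ cells with little ST2. Expansion won't make up for the low percentage, because the absolute number suffers too. We could easily end up blaming the IL-33 lot.

I'll propose dropping anti-CD3/CD28, since these primed cells need only IL-2 and IL-33 to become tissue-resident-like. IL-4 and anti-IFN-γ can go as well. I'll seed uncoated plates at 0.5 million cells/mL, adding human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL on day zero. Then I can expect ST2 on roughly half of the IL-4-expressing cells by day five. If we need more, TSLP raises the yield only alongside IL-25, so I'd use 25 ng/mL of each.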